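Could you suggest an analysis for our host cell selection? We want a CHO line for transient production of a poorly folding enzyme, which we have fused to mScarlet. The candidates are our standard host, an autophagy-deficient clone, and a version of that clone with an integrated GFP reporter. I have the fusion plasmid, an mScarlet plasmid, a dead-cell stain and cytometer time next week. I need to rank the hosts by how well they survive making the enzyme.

The customary score is enzyme viability over mScarlet viability, but it can flatter your frailest host. A clone that clears protein poorly may die from mScarlet too, and two low viabilities give a reassuring ratio.

Give every host wells containing transfection reagent without DNA. Treat the reporter clone separately, since its vector may alter its tolerance. At 48 hours, measure the viable fraction, V, among red cells, omitting the red gate for DNA-free wells. Confirm that the ranking survives identical gating, and look for hosts harmed by reagent alone.

Then calculate V(enzyme) / V(reagent) and, crucially, V(mScarlet) / V(reagent) for each host. If the latter is close to one throughout, the customary score is fine. If it drops anywhere, rank on V(enzyme) / V(reagent) and list the mScarlet scores alongside. This ranks the total cost of transfection and expression, while the enzyme-to-mScarlet ratio shows what the enzyme adds.

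Support for this concern comes from limited fibroblast work, so let your mScarlet wells establish whether it matters in CHO.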